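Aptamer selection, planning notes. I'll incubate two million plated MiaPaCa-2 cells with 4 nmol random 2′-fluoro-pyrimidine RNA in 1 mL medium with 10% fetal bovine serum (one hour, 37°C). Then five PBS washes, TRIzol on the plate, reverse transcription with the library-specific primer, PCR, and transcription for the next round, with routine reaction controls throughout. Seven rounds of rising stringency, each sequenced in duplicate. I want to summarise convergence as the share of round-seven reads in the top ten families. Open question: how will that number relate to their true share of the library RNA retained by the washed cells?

We can treat this as asking what could change the proportions between the washed plate and the sequencer. One candidate is stray nucleic acid, especially earlier PCR product carrying our primer sites. Let's size that. Our 4 nmol input is about 2.4 × 10¹⁵ molecules. If, as a rough and cautious estimate, only one in 100,000 is retained, we still recover about 10¹⁰. Contamination would have to supply around 10⁸ amplifiable copies to reach even 1%. Trace reagent contamination is far below that, and gross carryover would show in our no-template controls. Cellular RNA is abundant, but it lacks the paired primer sites, and occasional misprimed products can be recognised by their length and sequence.

The other candidate is unequal copying, since structured, fluorinated RNAs do not all reverse transcribe or amplify equally. Across seven rounds, that can help decide which families win. But we are comparing reads with the RNA actually retained in round seven, so the bias from earlier rounds is already part of the true composition. Only the last reverse transcription, PCR and sequencing preparation separate the two. If our top ten truly held 50%, a collective 20% copying advantage would move them to about 55%. A seriously misleading figure would need a severalfold advantage shared across those families, which is unlikely for templates of equal length with common primers that have all survived six rounds of copying, provided we avoid overcycling.

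So we expect the top ten families' share of reads to approximate their true share of the retained library RNA, plausibly within several percentage points, although close neighbours may swap ranks. It is a reasonable summary of convergence. Whether those families bind specifically or enter the cells is a separate question for assays on individual clones.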